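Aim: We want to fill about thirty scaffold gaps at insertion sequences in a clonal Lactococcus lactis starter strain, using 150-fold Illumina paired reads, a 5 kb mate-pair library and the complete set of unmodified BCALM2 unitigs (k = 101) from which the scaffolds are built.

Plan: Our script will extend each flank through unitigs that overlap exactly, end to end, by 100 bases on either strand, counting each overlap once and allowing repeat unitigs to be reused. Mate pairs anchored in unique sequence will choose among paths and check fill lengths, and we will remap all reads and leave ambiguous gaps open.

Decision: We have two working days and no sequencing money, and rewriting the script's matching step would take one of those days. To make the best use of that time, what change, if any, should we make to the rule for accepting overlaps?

With k set to 101, adjacent BCALM2 unitigs share exactly 100 bases at their ends, in one orientation or the other. Because we have the complete, unmodified set, our rule recovers the connections in the graph. Trimming or bubble merging could have disturbed those ends, but neither has happened, and a branch cannot hide inside a unitig because unitigs stop at branches.

Although the strain is clonal, its insertion sequence copies need not be identical. Their shared stretches collapse into common unitigs, while their differences remain as separate branches, each still joined by an exact overlap. Allowing reuse lets several gaps pass through the shared stretches. Allowing mismatches would add false connections between copies and blur the differences we need to tell them apart.

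A branch belonging to just one copy could have been lost if its 101-mers fell below the abundance cutoff. At our depth that should be rare. If the reads are 150 bases long, for example, single-copy sequence would have roughly fiftyfold coverage in 101-mers before errors. What the cutoff removes should mostly be sequencing errors and perhaps rare transpositions that arose in the culture, neither of which belongs in our fills. An occasional local dropout is possible, but accepting shorter overlaps to rescue it would invite unsupported joins at all the other repeats.

The likelier limit is choosing among valid paths. Most lactococcal insertion sequences are around one to one and a half kilobases, so our 5 kb mate pairs should span them and tie internal variants to unique flanks. Tandem or nested copies may remain unresolved, but a different matching rule would not supply the missing information, and we already plan to leave those open. Counting each overlap once also keeps a join and its reverse complement from looking like competing routes.

We should leave the rule unchanged and spend both days running the script, choosing paths and remapping as planned. We can be very sure the rule is right for these unitigs, though less sure that all thirty gaps will close.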